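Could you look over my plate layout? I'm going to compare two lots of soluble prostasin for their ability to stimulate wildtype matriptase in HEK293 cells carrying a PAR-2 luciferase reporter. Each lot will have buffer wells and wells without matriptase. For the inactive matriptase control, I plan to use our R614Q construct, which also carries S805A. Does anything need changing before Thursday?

Your layout is fine. R614Q by itself would be a questionable inactive control, because in HEK293 cells it looks silent with soluble prostasin yet signals with coexpressed active, membrane-anchored prostasin and HAI-1. Your construct also has S805A, which removes the catalytic serine, so there is no proteolytic activity for the assay to overlook.

Soluble prostasin is a suitable stimulus for wildtype in these cells. Put both lots on one plate, compare the wildtype responses with their matching controls, and keep the double mutant as your negative on Thursday.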